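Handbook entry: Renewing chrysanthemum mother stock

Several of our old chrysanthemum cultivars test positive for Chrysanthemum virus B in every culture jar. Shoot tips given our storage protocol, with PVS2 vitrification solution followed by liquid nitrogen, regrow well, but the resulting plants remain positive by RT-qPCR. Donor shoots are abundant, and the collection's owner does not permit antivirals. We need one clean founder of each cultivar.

1. Preculture 1 mm apical tips in 0.3 M sucrose for 24 hours and 0.7 M for 16 hours to build dehydration tolerance.
2. **Lengthen PVS2 exposure until only about 3–5% of frozen tips form shoots.** Pilot 120, 135 and 150 minutes at 22°C. Times giving good regrowth probably protect infected cells too, and neither shortening nor modestly extending them is likely to help.
3. Freeze on foil in liquid nitrogen for an hour, because PVS2 alone is insufficient.
4. Thaw in 1.2 M sucrose prewarmed to 40°C and leave for 20 minutes at room temperature to remove PVS2. Hold overnight on 0.6 M sucrose, then give a dark week on recovery medium.
5. Treat more than ln(0.05)/ln(1−y) tips for a 95% chance of a founder, where y is the regrowth fraction times the clean fraction. Expect to need hundreds.
6. Test every plant by RT-qPCR at three months, and retest negatives after three greenhouse months, because virus can rebound.

These settings rest on limited potato evidence, so your tests must confirm them for chrysanthemum.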